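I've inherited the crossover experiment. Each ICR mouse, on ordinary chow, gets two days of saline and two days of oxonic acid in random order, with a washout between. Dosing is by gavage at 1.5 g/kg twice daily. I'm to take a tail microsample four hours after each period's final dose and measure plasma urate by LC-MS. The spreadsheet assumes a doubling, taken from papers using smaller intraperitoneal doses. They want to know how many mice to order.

Pairing and a sensitive detector won't rescue that assumption. This exact regimen can give a treated-to-saline ratio near one, apparently because some uricase stays active. Even adding 1.5 g/kg inosine per dose gets me only about 120 µM. Still, findings vary by laboratory, and Kunming mice can respond to oral inhibitor alone at 250 mg/kg daily for seven days, with kidney injury. I'll first pilot saline, inhibitor, inosine and both, sampling at one, two, four and eight hours. Then I'll size the crossover from my own difference and variability.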